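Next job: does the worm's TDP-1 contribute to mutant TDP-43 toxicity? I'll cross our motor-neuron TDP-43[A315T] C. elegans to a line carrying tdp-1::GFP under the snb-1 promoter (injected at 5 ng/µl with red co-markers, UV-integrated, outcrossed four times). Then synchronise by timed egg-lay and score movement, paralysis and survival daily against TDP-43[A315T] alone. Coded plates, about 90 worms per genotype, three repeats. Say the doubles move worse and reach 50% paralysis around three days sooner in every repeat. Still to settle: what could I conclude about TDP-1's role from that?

The cross adds TDP-1 to animals that already have two working copies of the gene, so the first question is how much it adds. Injection at 5 ng/µl is modest, but integrated arrays can still carry several to tens of copies, and snb-1 drives strong expression throughout the nervous system. A severalfold excess is a reasonable rough expectation. TDP-43 family proteins are dose-sensitive, and excess can disturb RNA processing or aggregate. Neuronal TDP-1::GFP could therefore impair movement by itself, including through neurons that never express the mutant protein.

The effect needed is small. Suppose, for illustration, that A315T animals reach 50% paralysis at day 12 and the doubles at day 9. With a simple constant hazard, those correspond to about 0.058 and 0.077 per day. An independent contribution of 0.019 per day explains the whole shift, and alone would paralyse only about 16% of worms by day 9. Real hazards rise with age, but the point holds: a mildly affected line could produce this result without any interaction. Three repeats would reproduce that contribution faithfully. Four outcrosses remove most unlinked UV damage, making it a lesser concern, although the insertion and co-markers remain.

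There is also a mismatch between the manipulation and the question. Even a true synergy at excess dose could reflect two related proteins saturating the same clearance machinery, while native TDP-1 is neutral or protective.

The result would show only that this TDP-1::GFP transgene worsens the phenotype of A315T animals. It would not establish that the worm's own TDP-1 contributes to toxicity. Scoring TDP-1::GFP alone, wild type and a co-marker control alongside would test whether the doubles exceed independent effects. The direct experiment is to cross A315T into a tdp-1 null, with the null alone as a control. Delayed paralysis at unchanged TDP-43 levels, reversed by single-copy tdp-1 rescue, would support a contribution.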